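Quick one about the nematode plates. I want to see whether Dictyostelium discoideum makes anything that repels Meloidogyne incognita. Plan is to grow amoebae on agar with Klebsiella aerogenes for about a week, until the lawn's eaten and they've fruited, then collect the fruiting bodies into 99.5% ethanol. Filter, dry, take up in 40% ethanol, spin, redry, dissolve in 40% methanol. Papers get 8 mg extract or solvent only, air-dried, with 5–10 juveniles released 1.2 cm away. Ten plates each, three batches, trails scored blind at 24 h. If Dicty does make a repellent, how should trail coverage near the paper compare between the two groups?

Both sets of papers receive the same solvent and are air-dried, so any residual methanol should be slight and its effect should largely cancel. What does not cancel is everything else collected with the fruiting bodies.

Klebsiella products are one candidate. However, the lawn has been consumed, and the harvest consists of fruiting bodies standing above the agar. Bacterial material should be a small fraction of it and would have to be a potent repellent to dominate the response. That is possible but not the likeliest explanation, provided the agar is not scraped up. An extract of bacteria-only plates would strengthen the attribution, although such carryover would not erase the effect of a real Dictyostelium repellent.

The 8 mg of solute also has no counterpart on the blank. Spread through a few millilitres of agar, small molecules of a few hundred daltons would give very roughly 10 mM, with more beside the paper initially. Some nonspecific avoidance is conceivable, but ethanol extraction leaves much inorganic salt behind, and diffusion weakens the gradient over 24 hours. A large osmotic effect is therefore unlikely.

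If Dictyostelium makes a repellent that survives extraction and drying, trail coverage should be lower near the extract papers than near the solvent papers, with tracks displaced towards the far side. Plentiful trails away from the extract would confirm avoidance rather than paralysis. The planned comparison is suitable for detecting that difference.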